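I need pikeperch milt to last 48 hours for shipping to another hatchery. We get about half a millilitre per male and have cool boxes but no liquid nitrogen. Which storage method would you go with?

I'd ship it chilled at 2 to 4°C, diluted in a non-activating extender. Forty-eight hours is workable, though expect some loss of motility.

Clean collection matters most, because pikeperch milt is easily activated by urine. Empty the bladder, dry the pore and collect with a fine catheter or syringe. Keep males separate, and send those with at least 70% motility on activation and little movement beforehand.

Promptly dilute one part milt with about five parts cold extender. Use a commercial one suitable for percids, or a buffered saline at about 300 to 330 mOsm/kg and pH 8, checking first that sperm stay still in it. Put each sample in a small bag or flat flask as a layer 2 to 3 mm deep, with plenty of air or oxygen above. Pack over melting ice with a towel between, since packs straight from the freezer can freeze such small volumes, and include a temperature logger.

If urine keeps getting in, try drawing the milt straight into a syringe preloaded with 2 mL of extender, then topping up to your ratio, since even a few minutes undiluted with urine can shorten storage life. The benefit is uncertain in pikeperch, so check it against dry collection from the same males.

Undiluted milt packed the same way is a reasonable fallback if it is very clean, but is less dependable beyond a day. If you can, compare diluted and undiluted milt in a 48-hour trial in the actual box.

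Strip just before dispatch and send spare males' samples. Ask the receiving hatchery to check each one, pool only at fertilisation, and roughly double the usual sperm dose, allowing for the dilution.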